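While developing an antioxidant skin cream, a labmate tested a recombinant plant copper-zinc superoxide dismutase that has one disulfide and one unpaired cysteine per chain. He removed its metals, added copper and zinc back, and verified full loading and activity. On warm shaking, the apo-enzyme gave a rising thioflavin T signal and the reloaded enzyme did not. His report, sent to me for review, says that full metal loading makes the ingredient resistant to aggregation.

An enzyme can be fully loaded and fully active while carrying oxidized cysteine. Added copper can catalyze that oxidation, so his samples may differ in more than their metals, and the protection may look greater than it is. The thiol count and the untreated control below matter most.

First, he should keep some enzyme as isolated from the cells and measure its metals, since copper sites are often underfilled.

Second, he should count thiols in the as-isolated, apo and reloaded preparations. He can incubate each at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS at pH 7 and 37 °C for three hours, then run SDS-PAGE. Every labeled cysteine moves the band upward. Buried residues may react incompletely, so the as-isolated lane is the benchmark. A variant lacking the unpaired cysteine serves as a negative control.

Third, if labeling has fallen, he should check the intact mass for gains of 32 or 48 Da. He should also reduce a portion, remove the reductant and label again to see whether the loss is reversible, treating as-isolated enzyme alike because the disulfide may open too.

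Fourth, he should challenge the reloaded enzyme where the as-isolated enzyme aggregates. Human SOD1 typically starts within 10 to 35 hours when shaken with a Teflon bead at 37 °C, either at pH 3 with 1 M guanidine or at pH 7 with 0.1 M TCEP. The plant enzyme may need different conditions. He should also restrip some reloaded enzyme and test it.

Finally, he can credit binding if thiols are preserved and restripping restores aggregation. Otherwise, he should compare as-isolated with apo-enzyme and give the real occupancy.

The metals probably do protect, and the evidence that oxidation itself blocks aggregation is only correlational. Meanwhile, his report should say that the reloaded preparation showed no fluorescence increase over the period tested, and that binding has not been distinguished from modification during loading.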